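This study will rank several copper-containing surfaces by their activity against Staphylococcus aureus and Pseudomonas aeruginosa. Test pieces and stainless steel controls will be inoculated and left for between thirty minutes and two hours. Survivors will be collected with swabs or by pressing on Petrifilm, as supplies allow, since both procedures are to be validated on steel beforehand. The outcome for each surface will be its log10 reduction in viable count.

The validation covers only steel, where the two procedures nearly agree at high counts. That agreement does not carry over to copper. For at least some strains of these species, pressed Petrifilm typically gives several hundred times the count from swabbing, eluting and plating. A surface could therefore gain several logs of apparent kill just by being swabbed.

The sampling method will be fixed before inoculation and recorded with every count. Reduction will be calculated as log10(steel count / copper count), with both counts taken by the same method at the same exposure time. Zeros will be reported as below detection, with the limit stated.

To show how far the ranking depends on sampling, we will spread 100 µL of inoculum on separate 20 cm² areas of each material and sample by both methods at matched times. These results will be neither pooled nor converted, because their ratio is unstable even on one product. The primary ranking will use Petrifilm throughout, and the swab ranking will have its own table.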